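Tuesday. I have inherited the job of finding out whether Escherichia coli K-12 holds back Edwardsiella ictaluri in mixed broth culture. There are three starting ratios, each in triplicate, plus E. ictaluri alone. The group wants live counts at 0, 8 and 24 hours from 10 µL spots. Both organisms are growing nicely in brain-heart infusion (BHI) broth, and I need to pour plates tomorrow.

Healthy broth growth doesn't tell me that single cells will grow on agar. E. ictaluri can come up as patches on ordinary BHI, with peroxide the suspected cause, and E. coli might rescue it locally and hide any suppression. To get separate colonies, I'll put 100 U/mL bovine liver catalase in every counting plate, once the agar has cooled to 45–50 °C. If I need selection, those plates get catalase too, and my recovery benchmark is nonselective catalase agar. This is only known from one strain, so I'll try mine on both supplemented and plain plates first.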